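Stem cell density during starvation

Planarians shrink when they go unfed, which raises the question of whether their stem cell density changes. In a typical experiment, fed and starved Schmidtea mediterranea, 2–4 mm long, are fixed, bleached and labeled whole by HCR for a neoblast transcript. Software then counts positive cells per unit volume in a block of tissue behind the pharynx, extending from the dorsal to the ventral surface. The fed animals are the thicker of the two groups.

Any cells lost to faint interior staining will lower the apparent density, especially in the thicker animals. Proteinase K, inherited from conventional in situ hybridization, is an incomplete remedy because it extends labeling inward without making cells much brighter.

Three choices largely determine the signal. First and most important, bleaching should be followed by half an hour in DEEP-Clear S1 at 37°C and a wash before prehybridization. S1 substantially raises both per-cell brightness and uniformity at depth, making digestion redundant. It may work by extracting lipids and loosening fixed tissue, although this is unproven. Second, unbound probe should be removed at room temperature, in four washes of 30 minutes, for roughly a threefold gain over 37°C. Third, the mountant must preserve the fluorescence. ProLong Glass, Fluoromount-G and 80% glycerol do, whereas Scale S4 abolishes it.

Irradiated and no-probe animals show whether the milder washes have left nonspecific signal. Better staining does not itself establish counting accuracy, so automated and manual counts should be compared in the deepest single planes of both groups.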